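A treatment compared with no treatment collects the credit for everything involved in applying it. Plant stem pieces shaken with a division-blocking drug, for example, yield some shoots with doubled chromosomes. Pieces shaken in drug-free medium with solvent can do so too, possibly through stress. Attributing every doubled shoot to the drug confuses its action with its delivery.

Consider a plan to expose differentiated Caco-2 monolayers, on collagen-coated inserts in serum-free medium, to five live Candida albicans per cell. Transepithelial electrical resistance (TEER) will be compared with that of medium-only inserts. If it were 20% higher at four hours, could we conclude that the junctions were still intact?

The control omits the whole inoculum, so any incidental effect of a load of cells, like that of shaking the stems, is counted as a specific response. Here the incidental effect is known to be upward. Yeast raise TEER for roughly six hours whether or not they are harmful, perhaps because settled cells resist current themselves. With C. albicans, this can conceal a loss of junction proteins already under way at four hours. The state of the junctions would be undetermined.

The botanist can subtract a background, but no accepted correction exists for yeast. Confine TEER to yeast-free conditions and measure tracer flux instead. Give 1 mg/mL Lucifer Yellow apically with the inoculum, read basal fluorescence hourly from zero to at least seven hours, and divide the treated increase by the control increase. A ratio reliably above one means leakage, which implicates junctions if a parallel cell-death assay shows intact cells.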